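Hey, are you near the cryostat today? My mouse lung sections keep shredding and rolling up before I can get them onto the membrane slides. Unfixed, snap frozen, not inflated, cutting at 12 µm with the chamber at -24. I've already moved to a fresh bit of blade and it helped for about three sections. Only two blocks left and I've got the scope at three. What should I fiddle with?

Try warming it first, to about -18, and give the block 15 to 20 minutes to catch up. At -24 it's probably brittle. I can't come over, but I'd work through these next, on one block only:

- Go to 16 to 20 µm if your laser and experiment allow, cutting slowly and evenly.
- Fit a whole new, chilled blade, clean the anti-roll plate and reset it. Three good sections suggests debris buildup or dulling.
- Hold the leading edge with a cold brush, lay the section on a chilled slide, then warm from behind.
- If the tissue is bare, freeze a little OCT around it, or 2% carboxymethylcellulose for mass spec.

If it starts smearing, cool by two degrees. For microdissection, flat fragments will often do, so keep the imperfect ones.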